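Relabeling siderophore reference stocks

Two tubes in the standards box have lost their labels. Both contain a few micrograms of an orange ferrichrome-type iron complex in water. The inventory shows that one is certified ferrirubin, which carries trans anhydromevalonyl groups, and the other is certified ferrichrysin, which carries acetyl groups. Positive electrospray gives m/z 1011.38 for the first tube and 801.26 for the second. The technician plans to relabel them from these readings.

1. Check whether the candidates share a formula. Iron removal followed by MS/MS is useful for cis and trans anhydromevalonyl isomers, whose complexes have equal masses and similar fragments. These two stocks have different acyl groups and lie about 210 Da apart, so their intact masses suffice.

2. Match each reading to the expected protonated complex and check the iron isotope pattern, as usual, to confirm the ion's identity.

3. Label the first tube ferrirubin and the second ferrichrysin. The certificate already establishes the geometry, so no further treatment is needed.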